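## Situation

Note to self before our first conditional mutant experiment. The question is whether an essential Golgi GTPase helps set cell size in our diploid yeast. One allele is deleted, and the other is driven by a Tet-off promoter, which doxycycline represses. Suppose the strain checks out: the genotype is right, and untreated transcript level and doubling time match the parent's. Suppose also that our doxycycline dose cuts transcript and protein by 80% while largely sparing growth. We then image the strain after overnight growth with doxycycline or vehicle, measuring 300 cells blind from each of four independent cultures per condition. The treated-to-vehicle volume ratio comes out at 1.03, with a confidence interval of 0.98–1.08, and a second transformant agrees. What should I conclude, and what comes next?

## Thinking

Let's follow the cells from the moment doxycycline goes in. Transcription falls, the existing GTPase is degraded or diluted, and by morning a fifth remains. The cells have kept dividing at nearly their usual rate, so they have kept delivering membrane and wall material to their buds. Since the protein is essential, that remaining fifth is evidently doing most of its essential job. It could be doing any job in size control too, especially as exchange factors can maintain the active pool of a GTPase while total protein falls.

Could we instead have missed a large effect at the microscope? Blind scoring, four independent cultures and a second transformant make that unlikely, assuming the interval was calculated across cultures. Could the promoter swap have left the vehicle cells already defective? Nothing we checked excludes it. Doubling time tells us how quickly cells double their mass, and a large cell can do that on the same schedule as a small one. Bulk transcript averages over cells and over the cell cycle, so it can look normal even though a single copy under a foreign promoter is badly regulated. Neither is a measurement of size.

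Both arms of our comparison carry that alteration, as does the second transformant. Suppose it has already pushed volume about as far as partial loss of this GTPase can. Treated and vehicle cells would then be equally abnormal, and their ratio would sit tightly around one, just as it would if the gene were irrelevant. Repressing harder would still leave us without a normal reference.

For now, write down that 80% depletion causes little further change in this strain, and that the gene's role in size is unresolved. Next I would image the wild-type parent beside the conditional strain and a derivative given back a native-promoter copy, using four cultures each in vehicle and doxycycline. I would read the vehicle volumes first. A departure from the parent that the restored copy corrects would implicate the gene, while failed rescue would suggest a construct effect, another mutation or a faulty add-back. Matching baselines would validate our original comparison.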